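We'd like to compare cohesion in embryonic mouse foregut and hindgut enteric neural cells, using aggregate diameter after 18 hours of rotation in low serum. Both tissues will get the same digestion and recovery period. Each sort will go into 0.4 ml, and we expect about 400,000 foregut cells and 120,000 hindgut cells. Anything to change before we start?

Protease damage to adhesion molecules is the usual concern, but identical digestion and recovery give little reason to expect a bias there.

What catches my eye is that yield will set concentration, while size is read as a property of the cells. Even where clusters restrict their own growth, a crowded suspension may start so many that each gets few cells, and poor fusion could keep them small.

Your foregut cells would start at 1.0 million cells/ml and your hindgut cells at 0.3 million. Quail enteric aggregates hold their diameter from about 0.17 to 0.5 million, then become smaller and much more numerous. The explanation is untested, and in mouse I can only suspect the effect, but it would make foregut cells look falsely less cohesive.

Don't rely on aggregates reaching a characteristic size whatever the input. Count after recovery, dilute both populations to 0.3 million cells/ml, and rotate 0.4 ml of each. Use spare foregut cells to compare 0.3 with 1.0 million in equal volumes, sizing at least 50 aggregates each, which should show whether mouse cells share this dependence.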